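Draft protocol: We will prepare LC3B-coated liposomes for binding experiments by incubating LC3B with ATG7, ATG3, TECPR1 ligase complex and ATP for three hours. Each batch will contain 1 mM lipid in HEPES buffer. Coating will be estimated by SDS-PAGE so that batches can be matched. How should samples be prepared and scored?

Comments: Scoring by migration alone merges species that move alike. On pulsed-field gels, for instance, an opened circular plasmid can hide beneath a linear one of similar size. Here the hidden species is soluble AMPylated LC3B, made by ATG7 and ATP, which can run with LC3B-II. You would overestimate coating and could mistake sparse ligand for weak binding.

1. Include a no-ATG3 reaction, because a no-ATP control loses both species.
2. Pellet a detergent-free aliquot at about 180,000 × g for 30 minutes.
3. Make pellet and supernatant up to the same volume, and load them equally.
4. Calculate the attached fraction as the fast pellet band over all LC3B in both lanes, using the no-ATG3 pellet as background.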